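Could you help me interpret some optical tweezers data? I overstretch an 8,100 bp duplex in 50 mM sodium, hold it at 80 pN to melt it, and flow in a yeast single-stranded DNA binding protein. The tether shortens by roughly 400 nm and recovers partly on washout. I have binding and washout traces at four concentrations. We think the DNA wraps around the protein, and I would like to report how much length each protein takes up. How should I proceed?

Hold off on that conversion. After melting, the complementary strand usually stays attached, peeled and slack. If your protein couples it to the taut strand, each carries half the tension and stretches less, so the tether shortens without any wrapping.

1. Calculate this load-sharing signal first. Fit bare single-stranded DNA in your buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typical values are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm.

2. Compare your shortening with x(80) − x(40), about 0.05 nm/nt. Over 8,100 nucleotides, that is about 400 nm, your entire signal. Coupling is therefore the leading explanation, and even a smaller signal could have meant partial coupling.

3. Make the decisive measurement on a true single strand. Attach both beads to one strand, digest the other with an exonuclease, and check the bare tether against the model. Add protein at the same force in the same buffer. If most of the shortening disappears, it needed the second strand.

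4. Rule out poor binding to the new substrate. Get koff from washout and kon = (kobs − koff)/c from the observed binding rate at concentration c. Occupancy is c/(c + koff/kon). If some binding is irreversible, try an oligomerization-deficient mutant, which also tests whether coupling requires oligomers.

5. Assess wrapping on the single strand at several forces, since tension suppresses compaction. Equilibrate at high force and fit a rapid release curve to separate contour length from persistence length. Below about 10 pN, allow for lengthening as protein disrupts secondary structure.

Your existing traces may still give useful rates, but matching rates would not validate their amplitudes. This comparison supports coupling only indirectly, and your protein may not bridge strands. The calculation also fails if the complement has left, both strands start taut, or overstretching gives base-paired S-DNA, which higher salt favors.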